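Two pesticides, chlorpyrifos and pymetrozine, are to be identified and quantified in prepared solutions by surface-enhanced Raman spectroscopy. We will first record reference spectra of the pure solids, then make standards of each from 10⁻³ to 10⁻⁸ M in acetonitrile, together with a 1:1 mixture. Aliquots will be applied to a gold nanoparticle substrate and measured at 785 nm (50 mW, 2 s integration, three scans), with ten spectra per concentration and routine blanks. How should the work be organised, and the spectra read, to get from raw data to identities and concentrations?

Acetonitrile is in vast excess, so its bands deserve consideration. However, it binds gold weakly and evaporates within minutes. Any remainder gives a few sharp bands, near 380, 920, 1375, 2250 and 2940 cm⁻¹, which the blanks will reveal. It could not imitate either pesticide's full fingerprint.

Competition for gold matters more for quantification. Nitrogen-rich pymetrozine and sulfur-bearing chlorpyrifos need not adsorb equally, so near surface saturation a 1:1 mixture may not reproduce the individual responses.

The plan is sound. Measure blanks and then ascending standards, keeping aliquot volume and drying time constant and taking the ten spectra at different spots. Remove spikes, subtract baselines and average. Assign bands from the solids, allowing for shifts and intensity changes on adsorption, and use the single-compound SERS spectra as working references. Identify each pesticide by at least three bands absent from blanks; for chlorpyrifos, the 600–700 cm⁻¹ region is a useful starting point. Calibrate one unshared band area against concentration, using a saturation curve or an empirically linear logarithmic range, and set detection limits at three standard deviations above the blank. Finally, check recovery in the mixture, diluting or using mixed standards if either signal is suppressed.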